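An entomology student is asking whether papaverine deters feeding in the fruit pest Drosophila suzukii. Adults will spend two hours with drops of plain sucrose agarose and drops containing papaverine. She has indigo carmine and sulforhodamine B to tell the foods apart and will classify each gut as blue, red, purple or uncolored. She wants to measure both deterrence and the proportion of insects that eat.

**Question 1. Should each food receive each dye equally often?**

No. Every test plate should carry papaverine in red sulforhodamine B (0.5 mg/mL) and plain sucrose in blue indigo carmine (0.25 mg/mL), with positions alternated. Papaverine can gradually make the blue less visible. Separate plates offering both colors without papaverine measure any dye preference.

**Question 2. How would blue papaverine food mislead her?**

An insect that ate only that food could appear empty, while one that sampled both could appear purely red. Papaverine would seem a better deterrent than it is, and fewer insects would seem to have eaten. Balancing the pairings would remove only half the error.

**Question 3. What should she check and calculate?**

The evidence is qualitative, so she should check her own conditions. She can compare each dye with and without her highest dose, fresh and after storage plus feeding time, then feed each food alone and dissect guts. Her index is (red − blue)/(red + blue + purple), which is negative for deterrence. She reports the colored fraction separately, requiring at least 50% per plate.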